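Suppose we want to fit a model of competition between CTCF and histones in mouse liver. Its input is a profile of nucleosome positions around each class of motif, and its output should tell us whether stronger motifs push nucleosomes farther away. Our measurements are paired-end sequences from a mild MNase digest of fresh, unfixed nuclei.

Begin with the relation: fragment length = protected length + untrimmed DNA.

A nucleosome protects about 147 bp. Mild digestion often leaves linker, and an extra 15–41 bp gives 162–188 bp. A bound CTCF motif can yield about 122–137 bp, with some longer pieces.

It follows that counts within 130–200 bp can sum both populations. The model could then read CTCF protection as a win for histones.

Since the overlap lies near core length, separation requires discarding 138–161 bp. Fit flanking positions to midpoints of 162–188 bp fragments, and keep 122–137 bp as a separate variable.

These bounds are empirical, and laboratories have obtained conflicting results. Test them on a plot of length versus midpoint position at strongly bound motifs, raising the minimum until the central cluster is excluded but the flanks remain.

Nothing in this argument identifies the central particle, because a fragile nucleosome could give similar lengths. Before treating that variable as CTCF binding or its decline as loss, obtain matched CTCF ChIP and test by H3 ChIP whether central histone falls under heavier digestion.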